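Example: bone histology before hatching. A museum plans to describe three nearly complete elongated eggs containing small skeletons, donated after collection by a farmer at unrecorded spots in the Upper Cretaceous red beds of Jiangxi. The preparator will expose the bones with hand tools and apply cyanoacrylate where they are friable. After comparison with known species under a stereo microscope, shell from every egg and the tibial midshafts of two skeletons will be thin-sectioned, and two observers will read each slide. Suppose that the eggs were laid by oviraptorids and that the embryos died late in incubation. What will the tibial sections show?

With farmer-collected material, I would first consider whether bones and eggs were assembled from separate pieces. To change the histology, someone would have had to insert bones from an older or different animal and imitate continuous matrix around them. That is unlikely in three nearly complete eggs, and hand preparation under a stereo microscope should expose glue, filler or broken matrix contacts. The missing locality data limit stratigraphic claims but have no bearing on how the bone grew.

Preservation could also interfere. Recrystallisation may blur cell spaces and birefringence, but it would have to be severe to erase the vascular architecture, which usually survives fossilisation. Cyanoacrylate fills cracks and pores and is readily distinguished from bone.

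You should therefore expect a thin, very porous cortex around an open medullary cavity. It will consist mainly of rapidly deposited woven bone, with abundant plump, irregularly arranged osteocyte lacunae and many large vascular spaces, largely longitudinal. Primary osteons will be incipient, with little lamellar infilling, so the tissue is best described as immature fibrolamellar bone. The outer margin should be uneven, with canals opening onto the growing surface, and the inner margin may be scalloped by resorption as the cavity expanded. There should be no hatching line, lines of arrested growth, secondary osteons or external fundamental system. This pattern would fit fast-growing, late-stage embryos, although their identification as oviraptorids will rest on the skeletons and shell.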